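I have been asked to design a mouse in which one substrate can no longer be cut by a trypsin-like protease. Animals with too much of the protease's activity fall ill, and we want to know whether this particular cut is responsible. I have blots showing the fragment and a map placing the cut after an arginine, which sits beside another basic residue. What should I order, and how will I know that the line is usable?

I will change only the mapped P1 arginine, just before the cut, to glutamine, losing the charge while keeping similar bulk. Removing the neighbor too feels safer, but may add little resistance and yield a nearly null animal whose illness hides any rescue. Normal expression, localization and dimerization would not exclude that. I therefore need survival, histology and a quantitative functional assay in otherwise normal homozygotes, alongside wild types and both knockouts. Resembling the substrate knockout disqualifies the line, whereas resembling the protease knockout suggests that normal cutting is needed. Evidence for this default is narrow, so I will check residual cleavage in tissue.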